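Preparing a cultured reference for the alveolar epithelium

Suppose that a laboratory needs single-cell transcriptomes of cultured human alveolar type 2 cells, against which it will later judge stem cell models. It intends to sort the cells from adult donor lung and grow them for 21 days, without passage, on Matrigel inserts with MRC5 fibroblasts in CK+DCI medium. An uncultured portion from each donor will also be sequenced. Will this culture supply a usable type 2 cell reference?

It will. MRC5 feeders are a problem for iPSC-derived type 2 cells of the SPC2-ST-B2 line, which lose SFTPC and produce a KRT17-high subset within a week in CK+DCI. The cells here, however, come from adult lung. The fibroblasts support them, and most still express SFTPC at three weeks, although less than before culture. The uncultured portion will show how much has changed. Keep the feeders: seed 5,000 sorted cells with 50,000 MRC5 cells per insert, and collect live EPCAM-positive cells for sequencing on day 21.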